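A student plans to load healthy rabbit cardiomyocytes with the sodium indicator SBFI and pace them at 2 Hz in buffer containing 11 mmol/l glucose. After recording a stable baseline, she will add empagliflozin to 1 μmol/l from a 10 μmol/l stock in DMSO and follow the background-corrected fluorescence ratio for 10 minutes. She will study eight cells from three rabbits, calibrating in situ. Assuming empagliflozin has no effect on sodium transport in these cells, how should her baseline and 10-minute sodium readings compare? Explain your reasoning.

The readings will probably differ, even though the drug is inactive. Reaching 1 μmol/l from a 10 μmol/l stock is only a tenfold dilution, so the bath becomes 10% DMSO, roughly 1.4 mol/l and a hundred times the usual 0.1%.

That much solvent causes transient osmotic shrinkage, disturbs ion transport and contraction, and can alter SBFI fluorescence. Water loss or injury could raise apparent sodium, but the net direction and size are uncertain. Because the baseline is solvent-free, any shift could be mistaken for a drug effect, and calibration would not remove it. She should use a 10 mmol/l stock, giving 0.01% DMSO, and include time-matched vehicle controls.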